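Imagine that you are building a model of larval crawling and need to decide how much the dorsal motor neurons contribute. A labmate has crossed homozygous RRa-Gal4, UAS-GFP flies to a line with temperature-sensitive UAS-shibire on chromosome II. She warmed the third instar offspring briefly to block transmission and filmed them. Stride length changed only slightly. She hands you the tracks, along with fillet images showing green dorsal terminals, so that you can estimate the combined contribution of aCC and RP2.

These data come from animals that received the driver from only one parent. At third instar, one copy labels essentially just aCC, on muscle 1. Two copies bring in RP2, on muscles 2, 9 and 10. Your supposed combined effect may thus be mostly the effect of aCC.

So look at which muscles carry those green terminals. Laboratories report mixed results here, and you should compare heterozygotes with homozygotes yourself, staining for GFP and HRP and scoring each muscle across hemisegments. Remember that a dark RP2 may still contain a little Gal4.

To test both cells, use double balancers to make a stock homozygous for shibire and the driver, and cross it back to the homozygous driver line. Every larva now has one effector and two drivers. Warm two-copy controls lacking the effector in the same way. In the final genotype, find RP2 behind aCC and verify that transmission is blocked in each. Then film again, and put that difference in stride length into your model.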